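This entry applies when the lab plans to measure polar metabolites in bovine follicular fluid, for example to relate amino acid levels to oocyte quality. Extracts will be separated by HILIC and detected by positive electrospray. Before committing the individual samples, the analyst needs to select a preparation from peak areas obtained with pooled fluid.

1. Prepare the pool in triplicate with and without cation-exchange cleanup, because its effects are established for human plasma on amide columns, but not for this fluid.
2. Remove protein from each 100 µL aliquot with 300 µL of cold acetonitrile, and centrifuge.
3. For cleanup, use a 30 mg Oasis MCX cartridge conditioned with methanol and water. Save the flow-through, then elute with 500 µL each of methanol and 1:1 methanol:water, in that order, both containing 0.0125% ammonium hydroxide. Combine all three to retain the metabolites.
4. Dry and reconstitute every extract in 100 µL of 90% acetonitrile so areas are comparable. Run a blank to reveal cartridge plasticizers.
5. Assess desalting at m/z 226.95, the sodium formate band. Adducts can mislead, since in plasma this cluster drops over tenfold while most later-eluting amino acids gain [M+2Na−H]⁺ area.
6. Compare each target's absolute [M+H]⁺ and [M+2Na−H]⁺ areas separately, because both may improve.
7. Adopt cleanup if the band shrinks and targets improve, whichever way the adducts move. If not, use precipitation alone.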